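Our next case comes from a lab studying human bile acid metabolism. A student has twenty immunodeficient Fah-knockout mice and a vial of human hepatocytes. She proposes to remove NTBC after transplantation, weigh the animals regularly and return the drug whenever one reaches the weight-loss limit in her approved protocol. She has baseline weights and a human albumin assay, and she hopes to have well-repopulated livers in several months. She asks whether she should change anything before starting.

The usual approach lets weight decide when NTBC comes back, and its weakness is that the liver can fail before the scale warns you. That is the problem in Fah-deficient rats. They survive only about ten days without the drug, and their weight does not dependably follow their liver enzymes. For rats, you would calibrate a fixed cycle, such as 7 days at 0.2 mg/L and 4 days at 5 mg/L, and begin it a week before transplantation.

But look at what is in her cages. She has mice. They typically survive four to eight weeks after withdrawal, and that slower decline leaves time to see weight fall and act on it. Weight-guided cycling is workable here, so she should go ahead.

Let us walk through it. She keeps the mice on her colony's normal maintenance dose and carries out its usual conditioning. She records each animal's starting weight and transplants the cells by the established mouse route, commonly through the spleen. Next she withdraws NTBC, so that host hepatocytes are injured while the human cells, which have the missing enzyme, gain an advantage.

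She then weighs and inspects the animals as often as her protocol requires. Percentage loss is starting weight minus current weight, divided by starting weight, times one hundred. When a mouse reaches the limit, or looks ill before reaching it, she restores the drug. Any animal that meets a humane endpoint is euthanized. Once a mouse has recovered, she withdraws the drug again, and she repeats this as the graft grows.

Along the way she measures human albumin in serum. At the end she stains whole sections from three lobes for a human marker and calculates the positive fraction.

Should she borrow the rat calendar just to be safe? No, because those concentrations and intervals were fitted to another species, to solve a problem she does not have. Her plan stands.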